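A hasty reader of leaf-cell images might label a chloroplast membrane protein as soluble. After a night in darkness it can indeed sit in the organelle's fluid, but only because delivery has paused, probably for lack of a light-dependent proton gradient. Anything that needs transport can be misjudged when it is examined short of its destination.

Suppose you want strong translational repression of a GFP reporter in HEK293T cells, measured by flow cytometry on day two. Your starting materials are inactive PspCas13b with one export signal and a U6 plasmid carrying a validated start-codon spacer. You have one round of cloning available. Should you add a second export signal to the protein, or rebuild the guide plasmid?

Both partners have to reach the cytoplasm, yet only one has been given directions. Hurrying that one along achieves little while the other is stuck. The U6 guide corresponds to the paused chloroplast protein, staying mostly nuclear even with cytoplasmic Cas13b. Expect absent or partial repression, easily mistaken for the protein's limit.

Whereas leaf cells can be moved into light, this problem calls for a different transcript. Rebuild the guide plasmid as a U1 cassette, whose capped products are exported.

1. Take roughly 400 bp of human U1 promoter and make the first transcribed base adenosine.
2. Insert the 30-nucleotide spacer followed by the repeat, leaving no Sm site or stem-loop 4.
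3. Finish with about ten native downstream nucleotides and the 3′ box.
4. Compare with U6 using the unchanged protein and a non-targeting control for each cassette.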